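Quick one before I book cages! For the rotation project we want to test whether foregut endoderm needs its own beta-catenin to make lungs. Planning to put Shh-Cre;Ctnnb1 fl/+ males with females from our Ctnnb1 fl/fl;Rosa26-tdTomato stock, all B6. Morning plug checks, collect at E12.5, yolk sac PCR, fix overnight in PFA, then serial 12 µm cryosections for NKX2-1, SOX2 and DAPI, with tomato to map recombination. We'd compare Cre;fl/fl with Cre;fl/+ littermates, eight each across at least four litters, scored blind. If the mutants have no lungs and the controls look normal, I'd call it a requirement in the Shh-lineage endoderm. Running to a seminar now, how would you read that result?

The first thing to consider is whether lungs could be present but invisible to your stain. NKX2-1 reports respiratory identity, and its expression can depend on beta-catenin, so losing it would not alone prove that the organ is missing. However, serial sections with DAPI and tomato would reveal buds whatever they expressed, and SOX2 will show the remaining foregut. Control lungs will be branching by E12.5, so a modest delay should still leave visible buds. They will also show whether the antibody works after overnight fixation.

Could something else remove the lungs? The usual Shh-Cre knock-in disrupts one copy of Shh, but your controls share that. They also lack one Ctnnb1 copy in the lineage, which is no obstacle if their lungs look normal. Unexpected paternal germline deletion would leave other tissues heterozygous, while widespread early recombination would show up as widespread tomato. A dying or generally arrested embryo should be obvious in the sections.

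Shh-Cre is also active in the notochord, floor plate and posterior limb bud. Those are much less plausible sources of a local failure to bud than the foregut epithelium itself. Deletion in the adjacent mesenchyme would be a serious alternative, but this driver should spare it, and your reporter checks that. Tomato does not prove that both Ctnnb1 alleles recombined, although incomplete deletion would tend to preserve lung tissue, so it would not explain its absence. Each genotype should make up about a quarter of the embryos, which fits four or more litters.

I would book the cages and go ahead as planned. If mutants have a tomato-positive foregut without lungs and controls look normal, I would be quite confident that Shh-lineage endoderm needs its own beta-catenin to make lungs. That leaves open signalling versus adhesion, and specification versus early survival, but your claim depends on neither distinction.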